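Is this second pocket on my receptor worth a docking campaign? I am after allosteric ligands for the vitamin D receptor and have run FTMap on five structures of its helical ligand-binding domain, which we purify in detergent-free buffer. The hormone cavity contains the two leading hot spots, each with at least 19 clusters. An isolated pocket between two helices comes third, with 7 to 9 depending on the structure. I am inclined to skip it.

Your domain stays in solution without detergent, as expected for a nuclear receptor, so FTMap's usual 16-cluster benchmark holds. Low counts deserve a reprieve based on rank when they come from allosteric pockets inside a GPCR's transmembrane bundle, where that benchmark rejects real sites. Lying between helices in a soluble receptor does not qualify.

Compare the pocket's best count with 16. Nine is far below it, and there are no neighboring hot spots to help. Skip the campaign, because these structures give little reason to expect a potent drug-like ligand there.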